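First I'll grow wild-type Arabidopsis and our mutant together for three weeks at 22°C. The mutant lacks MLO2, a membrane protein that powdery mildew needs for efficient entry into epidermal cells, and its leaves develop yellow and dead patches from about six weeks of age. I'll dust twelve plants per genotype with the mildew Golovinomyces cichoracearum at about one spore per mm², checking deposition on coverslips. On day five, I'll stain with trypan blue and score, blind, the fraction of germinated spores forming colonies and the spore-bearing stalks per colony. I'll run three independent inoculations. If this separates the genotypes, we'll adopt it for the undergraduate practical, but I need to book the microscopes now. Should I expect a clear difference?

Losing MLO2 gives Arabidopsis partial resistance, because the related proteins MLO6 and MLO12 still support some fungal entry. You should therefore see a few colonies on the mutant, and the question is whether those could catch up enough to blur the comparison. MLO2 is the main contributor of the three, so entry should fall substantially. By day five, colonies are only beginning to produce spores, leaving no time for a second generation to multiply the escapes. Your stalk counts should also help, since colonies that establish on this mutant generally sporulate poorly.

The yellowing and cell death could begin microscopically before they become obvious, and trypan blue stains dead plant cells as well as fungus. However, your plants will be only twenty-six days old at staining, more than two weeks short of the visible symptoms. An occasional blue plant cell looks quite different from branching surface hyphae, and a few such cells would remove very little of the living surface available to spores.

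Your light inoculum will not land perfectly evenly, but at one spore per square millimeter, each square centimeter of leaf still receives about a hundred. Sparse spacing helps you assign stalks to individual colonies, and scoring only germinated spores largely removes variation in deposition and viability. Even with just fifty germinated spores per plant, the counting error on that plant's fraction is at most about seven percentage points, falling to about two across twelve plants. Plants and inoculations will add variation, but the expected gap is tens of points, and three independent runs will show how consistent it is.

You should expect a clear difference, with a smaller fraction of spores forming colonies and fewer stalks per colony on the mutant. I am very confident of the direction and fairly confident that it will be large enough for undergraduates to see readily. Run the experiment as planned and book the microscopes.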